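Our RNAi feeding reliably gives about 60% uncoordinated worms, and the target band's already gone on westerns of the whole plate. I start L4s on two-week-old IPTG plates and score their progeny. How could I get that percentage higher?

There may still be room for stronger knockdown, since protein levels too low to show on a western can be enough for normal function. Diluting control lysate will show how much your blot could miss. I'd try these in order:

1. Use plates under a week old, with 1 mM IPTG and freshly grown bacteria, alongside your current ones.
2. Tighten the cohort. Move mothers to new RNAi plates after 24 hours and score only a subsequent four to six hour lay, since the earliest progeny get the weakest exposure. Check at L4 and on adult days one and three.
3. Use a sensitized strain, such as rrf-3 or eri-1, at 20°C. If the gene acts in neurons, try this first, using a neuronal SID-1 strain such as TU3401. Neurons resist feeding RNAi, and their remaining protein could be invisible on a western.
4. Score more sensitively. Count thrashes in M9 for 30 seconds in about 20 synchronized animals per condition, blind and against empty vector. Apparently normal crawlers may swim poorly.
5. Compare 20°C with 25°C in your current strain, with matched controls, since penetrance often depends on temperature.

It's also possible that 60% is simply the phenotype's penetrance. The best benchmark is a null mutant, if one exists. If it's also about 60% Unc, you've reached the ceiling, and going higher means removing a paralog or parallel pathway. If it's near 100%, residual protein matters, and I'd use the mutant or an auxin-inducible degron.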